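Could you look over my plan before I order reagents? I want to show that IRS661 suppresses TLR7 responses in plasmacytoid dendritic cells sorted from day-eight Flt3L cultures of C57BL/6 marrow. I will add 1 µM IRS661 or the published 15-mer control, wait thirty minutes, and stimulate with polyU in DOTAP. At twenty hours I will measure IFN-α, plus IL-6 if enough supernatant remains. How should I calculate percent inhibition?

Change the control before you order. That 15-mer can induce both cytokines by itself and amplify the IL-6 response to polyU, overstating your inhibition. Your polyU-stimulated IFN-α wells could look perfectly normal meanwhile.

Order a scrambled IRS661 with the same 20 bases and a full phosphorothioate backbone. It should lack the 5′ inhibitory motif, CpGs and guanine runs. Get a tested one or try two, and validate it yourself, because the evidence on these controls is slim.

Run vehicle, 1 µM scramble and 1 µM IRS661, each with medium, DOTAP alone and polyU in DOTAP. Save enough supernatant to measure IL-6 as well as IFN-α from every well.

Keep the scramble only if it gives baseline values without polyU and closely tracks vehicle with polyU across independent cultures. Discard it if it stimulates. If it inhibits, reduce both oligos together and recheck.

Finally, subtract the unstimulated vehicle reading from each response and calculate 100 × (1 − IRS661 / vehicle). Recalculate with the scramble as denominator. The answers should agree.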